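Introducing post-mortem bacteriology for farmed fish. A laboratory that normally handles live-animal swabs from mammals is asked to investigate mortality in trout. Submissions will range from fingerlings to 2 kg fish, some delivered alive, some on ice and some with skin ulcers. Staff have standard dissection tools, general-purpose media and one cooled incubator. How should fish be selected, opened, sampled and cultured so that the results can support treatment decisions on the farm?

Culture kidney from five to ten moribund, untreated fish per affected unit, preferably delivered alive. Freshly dead fish on ice, unfrozen and sampled within 24 hours, are second best. Record water temperature, losses and treatments.

Kill with an anaesthetic overdose, such as buffered MS-222 at 250 to 500 mg/L, followed by pithing. Examine gill and skin wet mounts immediately for parasites, and culture ulcer margins before disinfecting with 70% ethanol. Remove the flank with sterile instruments, avoiding the gut, then move the swim bladder aside and sample kidney with a sterile loop. Add spleen and any lesions. For fingerlings, cut across behind the head to reach the kidney, and include brain.

Streak onto blood agar and tryptone soya agar, and buy in TYES or Anacker and Ordal agar, because Flavobacterium psychrophilum is easily missed otherwise. Run the incubator at 15 to 18 °C for up to ten days. A steady 22 °C room suits Aeromonas, Yersinia and Lactococcus, whereas 37 °C loses important pathogens.

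The same organism predominating in several kidneys supports treatment, while mixed growth from ulcers alone rarely does. Test susceptibility by CLSI aquatic methods, usually at 22 °C, or 18 °C in dilute broth for F. psychrophilum, without applying mammalian breakpoints.

Keep tissues in formalin, and refer fresh samples for virology and Renibacterium PCR if cultures are negative. Report suspected notifiable disease immediately.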